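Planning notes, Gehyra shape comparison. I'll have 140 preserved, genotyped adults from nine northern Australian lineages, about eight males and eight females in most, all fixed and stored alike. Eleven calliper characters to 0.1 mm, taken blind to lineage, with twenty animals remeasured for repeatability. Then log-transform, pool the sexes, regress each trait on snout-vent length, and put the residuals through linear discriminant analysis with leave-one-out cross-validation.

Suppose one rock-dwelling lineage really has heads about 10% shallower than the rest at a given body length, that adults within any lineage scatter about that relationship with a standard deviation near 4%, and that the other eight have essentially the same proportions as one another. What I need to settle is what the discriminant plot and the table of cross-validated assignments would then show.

Let's draw two bell curves for residual head depth. A 10% shift against 4% scatter puts their centres about 2.5 standard deviations apart. With only two groups and a midpoint boundary, we'd classify roughly 89% correctly. Here, though, the rock lineage competes with eight others, each with a centroid estimated from about sixteen animals across many uninformative traits, so we should expect less.

Could pooling the sexes spoil this? Males may have relatively larger heads, but nearly balanced samples shift every lineage alike, and our 4% scatter among adults already includes that variation. Even with a 5% sex difference, a sample that was three-quarters male would move only about 1.25%, far short of 10%. We can dismiss that here.

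We might also worry that a common regression absorbs some of the signal if the rock lineage is unusually large or small. It supplies only a ninth of the animals, so it would need to sit well outside the others' size range to remove much, and nothing given suggests that.

So we should see the rock lineage displaced along the first discriminant axis, driven mainly by head depth, with some overlap at its edge. The other eight will form one cloud, and apparent structure on later axes will be sampling noise. With equal priors, we'd expect roughly 70 to 80% of rock animals to be assigned correctly, or about eleven to thirteen of sixteen, and perhaps five to ten other animals to be wrongly assigned to that lineage. Strong residual correlations between head depth and other traits could improve this. The remaining eight lineages will be confused with one another, each scoring around the chance level of one in eight or nine. Overall accuracy will be only about 20%, which is just what one distinctive lineage among eight indistinguishable ones should produce.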